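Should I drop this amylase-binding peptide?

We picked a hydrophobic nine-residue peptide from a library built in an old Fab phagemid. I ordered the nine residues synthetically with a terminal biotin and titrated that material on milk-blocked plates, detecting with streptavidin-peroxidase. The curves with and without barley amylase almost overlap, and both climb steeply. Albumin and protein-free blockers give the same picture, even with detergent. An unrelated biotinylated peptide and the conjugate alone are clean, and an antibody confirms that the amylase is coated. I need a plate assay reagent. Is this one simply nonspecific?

A binding signal describes the whole molecule that you put in the well, including anything attached to the peptide. That matters when a short hydrophobic peptide is assayed on phage through an antibody vector's long, tagged linker. The combination can stick to blocked wells while control clones look fine, and you would then retest on a spacer of about three alanines before passing judgment.

Your curves, however, come from synthetic peptide. Neither the vector's linker nor p3 is present, so rebuilding the phagemid could not remove this background.

Yes, treat it as nonspecific under your assay conditions. The coating is confirmed, the detection reagent is clean, and changing blockers reveals no preference for amylase. Adsorption to plastic or aggregation would be a plausible explanation.

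Check the supplier's identity and purity data, and make sure the stock is fully dissolved. If those are in order, drop this reagent and move to your next candidate. Titrate that one on coated and uncoated wells too, using the plate you intend for the finished assay.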